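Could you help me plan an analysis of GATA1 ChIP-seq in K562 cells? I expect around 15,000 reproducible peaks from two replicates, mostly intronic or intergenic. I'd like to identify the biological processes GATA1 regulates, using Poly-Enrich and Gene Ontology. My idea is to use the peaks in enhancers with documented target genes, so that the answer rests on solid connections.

Start with those connections, but keep the other peaks too. A map only does significantly better than assigning peaks to their nearest gene when its unlinked distal peaks are themselves given to the nearest gene.

1. Pool DNase and FANTOM5 enhancers across cell types, and combine ChIA-PET, FANTOM5 and DNase-correlation links. A K562-specific map should perform about the same.
2. Retain the enhancers' original edges. Expanding them to 1 kb is far more likely to cost you than to help.
3. Give peaks over 5 kb from a transcription start site to their linked genes.
4. Give every other distal peak to the gene with the nearest start site.
5. Add promoter peaks by nearest gene, and run Poly-Enrich.

With promoters included, expect a modest improvement over nearest-gene assignment in recovering known functions, roughly 0.05 in F1, which balances precision and recall. Genes added in step 4 remain unverified as GATA1 targets. Run the full peak set this way, and draw your conclusions about processes.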